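When does a bigger number mean more of the wrong thing? One MRI index is supposed to track water moving alongside brain vessels. Nerve fibres crossing in that direction add to the signal, so a brain with more crossings seems to move more fluid.

Or take a test of learning to ignore a distraction in a familiar spot. Distractible people have more to overcome, so they look like gifted learners. Each measure has a second contributor that its name leaves out.

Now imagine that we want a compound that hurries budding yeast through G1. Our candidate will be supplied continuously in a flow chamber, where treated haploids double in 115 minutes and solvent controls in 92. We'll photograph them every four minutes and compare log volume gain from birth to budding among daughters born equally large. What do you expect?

Our treatment changes something else that goes into the readout, and so can earn credit for an effect it never had. Log gain is growth rate times time. Growth rate is our crossing fibre, our distractibility, and the controls have more of it. With identical timing, treated cells would gain a fifth less, and we'd celebrate a compound that merely slows growth.

Happily, we needn't mask or adjust anything, because we have a clock. At doubling times of 86–124 minutes, a daughter's G1 length for her birth size barely depends on growth rate. That's known for nutrients, and we're assuming it for a drug. So time at least 100 daughters per condition, include controls slowed equally by carbon source, and compare median minutes within birth-size bins. Keep the compound only if G1 is shorter.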